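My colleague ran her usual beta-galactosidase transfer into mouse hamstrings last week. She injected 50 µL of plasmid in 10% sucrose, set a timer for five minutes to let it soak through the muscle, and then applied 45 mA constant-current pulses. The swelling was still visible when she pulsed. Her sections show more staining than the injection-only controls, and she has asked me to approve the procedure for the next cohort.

Remove the soak. Sucrose boosts the field only while conductance stays low, and by five minutes conductance has probably returned to baseline or above, despite the swelling. Late pulses still beat injection alone, so her controls cannot reveal the loss. Waiting even one minute may sacrifice half the expression. She should arm the stimulator with twice the baseline voltage available, inject, and pulse straight away, estimating the gain as G_baseline/G_pulse, where G = I/V. Timing evidence is slim, so she should compare conductance and expression after zero, one and five minutes in separate muscles.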